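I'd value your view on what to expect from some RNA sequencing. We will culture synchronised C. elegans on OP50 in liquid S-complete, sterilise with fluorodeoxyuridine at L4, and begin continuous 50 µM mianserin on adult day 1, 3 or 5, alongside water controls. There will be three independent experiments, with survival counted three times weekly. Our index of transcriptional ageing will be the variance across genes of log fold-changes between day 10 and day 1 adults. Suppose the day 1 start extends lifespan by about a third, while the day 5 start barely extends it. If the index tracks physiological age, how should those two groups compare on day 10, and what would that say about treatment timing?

On day 10, the day 1 group should have clearly lower variance than the day 5 group, which should sit close to the water controls. The day 3 group will probably fall between them. That would indicate that mianserin needs to be present early in adulthood, slowing change as it happens, with little ability to reverse it.

The index grows as genes move up or down from their young adult levels. Worms treated from day 1 are protected over the whole interval, so their fold-changes should stay more tightly grouped. As a rough guide, if a one-third extension came from uniformly slower ageing, they would resemble day 7 or 8 controls. They could look younger still if the extra time is gained mainly in early adulthood. Worms started on day 5 have already drifted for four days, and their nearly unchanged survival suggests little slowing afterwards.

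Could the older worms simply be taking up less drug? Pumping does decline with age, but to erase the benefit, uptake would have to fall steeply by day 5 and keep the internal dose low from then on. Day 5 adults are still feeding, and they will be bathed continuously in 50 µM of a small, lipophilic compound, with days in which to accumulate it. Somewhat slower entry is unlikely to explain an almost complete loss of effect, so timing remains the sensible reading.

Calculate the index against the same day 1 reference for every group within each experiment, and check that the ordering holds across all three. If low variance accompanies longer survival as expected, the main window for treatment lies before day 5. The day 3 group will show how quickly that window closes.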